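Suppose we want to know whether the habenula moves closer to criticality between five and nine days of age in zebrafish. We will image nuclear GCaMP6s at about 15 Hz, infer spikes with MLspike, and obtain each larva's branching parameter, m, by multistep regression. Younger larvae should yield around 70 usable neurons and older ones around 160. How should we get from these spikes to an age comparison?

Start with a branching process, whose expected next activity is mA + h, for current activity A and input h. Its regression slope at lag k is m^k. Ideal subsampling only rescales the slopes to b·m^k, so fitting their decay should recover m from any number of cells.

Imaging, however, sums spikes from a small, fixed set of neurons into slow frames. That combination can pull m down in a simulated lattice, and it probably explains why habenular estimates fall as neurons are dropped. Younger larvae could therefore look less critical through cell yield alone.

Since the estimate depends on count, measure that dependence. For each larva, draw repeated random subsets at several sizes, refit, and plot mean m against count. If the curves are flat from 70 to 160, keep every neuron.

If they still rise, each m is a possible lower bound. First try comparing ages at the largest practical common count, averaging over draws, and then at other counts. Matching discards data and can leave a bias that depends on true m, so report it beside the all-neuron comparison.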